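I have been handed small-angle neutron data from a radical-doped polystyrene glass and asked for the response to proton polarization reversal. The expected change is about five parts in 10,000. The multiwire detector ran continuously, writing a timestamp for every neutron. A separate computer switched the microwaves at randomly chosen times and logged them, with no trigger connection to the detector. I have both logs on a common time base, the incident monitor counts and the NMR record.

With a change this small, my first question is whether anything in the detector repeats in step with the reversals. That can happen when a cycle trigger drives the framing of a wire detector. The readout may impose its own pattern, which survives removal of the mean and spreads from leaked beam into low Q. I would then have to subtract the varying part of a blank framed in the same way.

Here, though, acquisition ran freely and the switching times were random. The time bins will exist only in my software. Any readout rhythm has no fixed phase relative to the reversals, so it averages away as I add them up. There is no frame-locked pattern for a cycled blank to remove.

I will therefore do the ordinary reduction. I will sort events by reversal direction and elapsed time, divide each bin by its monitor counts, average radially and subtract the time average at each Q. Then I will fit the polarization model, including the polarization-dependent incoherent term and constraining the bulk value by NMR.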